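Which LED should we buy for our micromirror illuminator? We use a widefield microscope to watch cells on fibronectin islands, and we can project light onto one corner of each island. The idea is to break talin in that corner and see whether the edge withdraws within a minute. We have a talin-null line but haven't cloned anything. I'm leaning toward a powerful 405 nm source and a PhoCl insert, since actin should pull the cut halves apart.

Buy a source that delivers 458 nm. On any microscope, you cannot count on pulling to separate PhoCl or PhoCl2c promptly, however bright the lamp.

Instead, express talin as two chains divided after residue 447, with AsLOV2 ending the head and Zdk2 starting the rod. Unlit, their noncovalent bond bears talin's usual forces for a minute or more. Repeated weak pulses open it, so begin around 3 mW/cm² at the sample. Choose V416L AsLOV2, whose slow rebinding limits reconnection between pulses. Avoid 488 nm imaging, which would activate the whole island.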